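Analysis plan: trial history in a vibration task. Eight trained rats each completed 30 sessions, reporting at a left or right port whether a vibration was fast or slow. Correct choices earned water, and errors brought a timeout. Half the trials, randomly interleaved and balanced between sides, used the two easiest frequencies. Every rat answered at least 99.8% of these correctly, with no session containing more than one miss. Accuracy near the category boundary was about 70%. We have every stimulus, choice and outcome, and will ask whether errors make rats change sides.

The primary analysis will be one regression per rat over all trials.

Pooling misleads when animals spend stretches ignoring the stimulus and favouring one port. Those stretches supply many repeated errors and can turn real switching into apparent repetition. In that case, trials must first be separated by engagement with a latent-state model. However, a rat in such a stretch would miss about half the easy trials. Ours met easy trials throughout every session and almost never missed, so such stretches cannot supply a meaningful share of their errors. We will therefore fit no state model.

1. We will code right choices as +1 and left choices as −1. For each lag k from 1 to 7, win_k will equal the choice k trials earlier if it was rewarded, and zero otherwise. The predictor err_k will do the same for errors.

2. We will build these predictors within sessions, using the first seven trials only as history.

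3. For each rat we will fit logit P(right) = session bias + frequency terms + Σ(a_k·win_k + b_k·err_k). The frequency terms account for the current stimulus, and the intercepts absorb daily port preferences.

4. Our main estimate will be the mean of b_1, with a 95% interval across the eight rats. A negative value will indicate switching after errors, and a positive value will indicate repetition. An interval spanning zero will leave the direction unresolved.

5. As routine diagnostics, we will plot error weights against lag and repetition probability against the number of consecutive errors. Hidden side-biased stretches produce flat positive weights and rising repetition, which the easy-trial accuracy gives us no reason to expect.

6. We will report reward and error weights at every lag, together with each rat's error count, and interpret the pooled weights in the ordinary way.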